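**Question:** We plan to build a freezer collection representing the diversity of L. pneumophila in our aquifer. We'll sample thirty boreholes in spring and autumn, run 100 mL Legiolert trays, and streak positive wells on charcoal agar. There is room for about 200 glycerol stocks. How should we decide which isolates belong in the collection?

**Best answer:** You need an entry rule for a collection meant to capture variety. Any rule modelled on typical members excludes the odd ones, so the survivors look misleadingly alike. Immunologists who require the marker GL7 when sorting mutated B cells miss a whole population, probably because those cells lose it as they mature.

Your customary rules would be cysteine dependence and latex agglutination, which could understate the aquifer's diversity.

For unknown reasons, some groundwater L. pneumophila grow slowly and sparsely without cysteine, even on subculture, and also miss both serogroup 1 and 2–14 latex. If their colonies look typical, keep them as presumptive L. pneumophila. Admit them when either mip qPCR or duplicate MALDI-MS identifies the species, requiring at least one MALDI score above 2.00, and note the atypical results on the stock record.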